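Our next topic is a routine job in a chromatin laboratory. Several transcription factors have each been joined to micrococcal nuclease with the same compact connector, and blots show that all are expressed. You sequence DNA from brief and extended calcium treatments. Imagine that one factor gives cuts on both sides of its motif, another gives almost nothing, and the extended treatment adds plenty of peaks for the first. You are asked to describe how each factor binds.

Before answering, ask what the construct allowed you to see. The blank map may come from a bound protein whose nuclease cannot touch DNA. Rebuild the shared cassette with roughly 33 residues, placing eight vector residues and a 3×FLAG segment between factor and enzyme. Then look for restored cutting at known targets. That check matters, because the evidence is sparse and composition could contribute as well as length.

Now take the two-sided map. Would an even tighter connector make it directional? There is no assurance of that, since a flexible tail can supply the reach by itself. Look at the domains and try the terminus that sits nearer the bound DNA. Until then, leave orientation open.

Finally, resist choosing the sample with the most peaks. Base your site list on about 30 seconds of cleavage, and judge direction there at strong motifs. Whether late peaks with weak motifs represent binding is disputed. Compare their DNA shape and distance from strong sites with identically processed random positions, and confirm them by an independent method.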